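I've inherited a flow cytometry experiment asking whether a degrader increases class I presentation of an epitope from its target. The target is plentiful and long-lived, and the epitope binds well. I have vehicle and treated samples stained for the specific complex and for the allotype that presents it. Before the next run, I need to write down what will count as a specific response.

I should judge specificity with a non-presenting allotype and antigen-free cells, each with degrader and vehicle, and allow the presenting allotype's total to rise. Peptides appear to limit surface class I, so rapidly destroying one abundant protein can add complexes. Demanding a flat total could reject a real response, and dividing by it would shrink that response. I'll report it separately. A rise only in that allotype, only with degradable antigen, supports increased peptide supply. The evidence rests on one macrophage line, so I'll measure whether it happens here.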